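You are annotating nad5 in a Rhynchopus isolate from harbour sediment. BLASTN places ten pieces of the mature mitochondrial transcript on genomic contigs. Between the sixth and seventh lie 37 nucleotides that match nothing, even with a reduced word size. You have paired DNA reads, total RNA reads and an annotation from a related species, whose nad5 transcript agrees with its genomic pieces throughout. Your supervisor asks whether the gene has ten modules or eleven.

Extend modules six and seven into their genomic flanks, allowing A-to-I and C-to-U editing, before you count an eleventh. A densely edited module end can defeat BLASTN even at small word sizes.

**Question 1. How is the extension done?**

Orient the contigs like the transcript. Copy about 55 bases following the sixth match and about 55 preceding the seventh. In these and in the cDNA, replace every G with A and every T with C, which makes edits invisible. Walk inward from both edges of the gap without insertions or deletions, since the two modules may share the 37 bases. Then return to the real letters, and accept mismatches only where genomic A became G or genomic C became T. A remaining run of T at the junction may represent added uridines, which can number about 50.

**Question 2. What would justify answering "ten"?**

The extensions, with any added uridines, should explain the whole gap. The chance of a recoded match is 0.5^L for length L and equal base frequencies, or one in eight for three bases and about one in a million for twenty. Given a convincing fit, move the boundaries, list the edits apart from the added uridines, and mark bases of ambiguous origin.

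Back this up by remapping RNA in the reduced alphabet and checking that DNA reads carry the unedited bases. Look for precursor reads containing module body, stretch and unprocessed flank together. The edited protein should usually resemble other Nad5 proteins more closely. For direct evidence of inosine, use glyoxal, RNase T1 and primer extension.

**Question 3. Would a failed extension, or the relative's lack of editing, establish eleven?**

Neither would. A gene unedited in one lineage can be heavily edited in another. If both flanks fail, run the tolerant search over every contig and the raw DNA reads. A real module could lie on an unsampled chromosome, so report ten located modules and one unassigned stretch until you find the source.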